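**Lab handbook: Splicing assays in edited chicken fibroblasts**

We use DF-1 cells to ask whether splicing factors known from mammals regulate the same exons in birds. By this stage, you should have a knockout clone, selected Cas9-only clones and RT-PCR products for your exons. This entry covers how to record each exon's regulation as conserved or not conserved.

The natural first move is to score matching knockout and control lanes as "not conserved." Do the following beforehand.

1. Blot the controls against 1, 1/2, 1/4 and 1/8 loads of parental lysate, with a loading marker. Healthy selected clones can have far less protein than their parent, and we cannot predict which will.
2. Use controls near parental abundance, because weak expressers may reveal only highly sensitive exons.
3. Measure inclusion in parental DF-1 too, because it defines normal.
4. Record "undetermined" for unchanged exons whenever the control's level is low or unmeasured, since normal amounts might still regulate them.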